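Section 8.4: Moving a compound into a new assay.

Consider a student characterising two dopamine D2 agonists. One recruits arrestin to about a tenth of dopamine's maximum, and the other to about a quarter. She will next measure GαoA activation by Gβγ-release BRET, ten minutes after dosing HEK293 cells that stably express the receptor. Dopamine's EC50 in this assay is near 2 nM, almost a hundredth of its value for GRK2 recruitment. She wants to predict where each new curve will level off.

A sensor that is efficiently coupled to a receptor saturates long before the receptor population is fully active. Dopamine's large potency shift indicates such coupling here, so the student should predict 95-100% of dopamine for both compounds. Scaling their arrestin maxima up to intermediate values would probably underestimate both badly.

In the operational model with unit slope, efficacy τ gives a fractional plateau of τ/(1 + τ). Efficacies of 30 and 90 thus give about 97% and 99%, which ordinary scatter would conceal. The compounds may still differ widely in potency, so she should test up to about 10 µM without fixing the maxima.

Efficacy is better ranked by arrestin recruitment or Gαi1 activation, read at the same time point. To assess bias, fit each pathway for log(τ/KA), where KA is the functional dissociation constant, and subtract dopamine's value. Bias requires these normalised values to differ significantly between pathways.

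This degree of saturation has not been found consistently across laboratories, and it may disappear at lower receptor expression. Verify it locally by checking whether the weak partial agonist aripiprazole matches dopamine's maximum.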